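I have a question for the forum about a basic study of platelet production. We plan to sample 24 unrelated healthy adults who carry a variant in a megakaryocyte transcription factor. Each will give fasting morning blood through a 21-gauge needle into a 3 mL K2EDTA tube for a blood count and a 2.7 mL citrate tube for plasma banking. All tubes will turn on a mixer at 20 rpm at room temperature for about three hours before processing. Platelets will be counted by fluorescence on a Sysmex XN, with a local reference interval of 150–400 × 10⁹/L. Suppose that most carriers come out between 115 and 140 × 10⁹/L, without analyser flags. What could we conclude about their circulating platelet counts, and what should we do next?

Counts of 115 to 140 × 10⁹/L would suggest mild thrombocytopenia, which is plausible for a variant in a megakaryocyte transcription factor. The issue is whether platelets could be missed or lost between the vein and the analyser.

Such variants can produce large platelets, which impedance methods undercount, but fluorescence counting largely removes that problem. Citrate dilution is irrelevant because the count comes from the EDTA tube. A 21-gauge needle and fasting morning collection are unlikely to lower counts, and an occasional difficult draw would not explain most of the group.

Antibody-mediated clumping in EDTA is the classic cause of a falsely low count. However, it is rare and would hardly affect most of 24 unrelated people by chance. The absence of flags also weighs against it, although flags can miss small aggregates.

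Handling deserves more attention because every sample shares it. Counts are normally stable in EDTA for three hours at room temperature, but these tubes will be turning throughout, making 20 × 180 = 3,600 rotations. EDTA strongly inhibits ordinary aggregation, so a large loss is unlikely. Still, prolonged agitation might promote some clumping or adhesion, particularly if the variant alters platelets, and the reference interval presumably comes from tubes mixed only briefly. This is an inferred risk, but it matters when the shortfall is only 150 − 140 = 10 to 150 − 115 = 35 × 10⁹/L. The citrate tube cannot settle it, since it receives the same agitation and permits aggregation more readily.

The best reading is that most carriers probably have mildly low circulating counts, although this would not by itself show reduced production or prove the variant responsible. The study should proceed with one precaution: in the first several carriers, count the EDTA tube promptly after gentle inversion and again after the three hours of mixing. Agreement is expected, with fairly high confidence, and would support reporting mild thrombocytopenia. If the counts fall, prompt counts should be used for everyone.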